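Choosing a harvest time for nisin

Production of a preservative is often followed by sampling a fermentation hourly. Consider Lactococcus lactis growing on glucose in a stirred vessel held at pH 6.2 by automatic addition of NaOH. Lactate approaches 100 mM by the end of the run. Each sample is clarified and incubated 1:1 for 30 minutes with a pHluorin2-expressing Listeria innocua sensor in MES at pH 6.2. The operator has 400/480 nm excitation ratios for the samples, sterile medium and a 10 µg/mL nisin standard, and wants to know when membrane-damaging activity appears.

These ratios can be interpreted as they stand. Spent medium causes trouble when it is both rich in lactate and acidic, as in a flask culture that has drifted to about pH 4. Such material can flatten the sensor's two excitation peaks even in strong buffer, producing false positives or false negatives. It must be neutralized, and its ratio accepted only when a 440 nm reading shows a dip between the peaks.

In this vessel, the controller has neutralized the acid as it formed. The samples already match the assay pH, at which this much lactate does not kill the sensor during a short incubation. No further adjustment is needed.

The operator therefore places each ratio, R, on the usual scale:

Percent intact = 100 × (R − Rstandard)/(Rmedium − Rstandard)

Plotted against fermentation time, this value falls as activity accumulates, and 50% is a convenient threshold. With nisin, a midrange value represents a mixture of intact and fully permeabilized cells. Once samples reach zero, the response is saturated, and ranking them requires dilution in medium at the same pH.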